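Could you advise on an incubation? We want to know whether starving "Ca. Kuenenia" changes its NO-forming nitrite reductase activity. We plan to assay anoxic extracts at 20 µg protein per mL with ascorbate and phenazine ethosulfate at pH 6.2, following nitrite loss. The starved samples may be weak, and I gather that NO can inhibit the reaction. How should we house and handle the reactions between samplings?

You are choosing conditions to help a product escape, and it is tempting to assume that everything which aids escape will aid the reaction. But a handling step acts on the whole mixture, catalyst included. Two steps with the same purpose can therefore move the rate in opposite directions.

Your two candidates are extra gas space and agitation. Enlarging or flushing the headspace does raise activity, probably by removing inhibitory NO. Shaking, however, gives lower activity in Kuenenia extracts than leaving them still. The evidence is limited, and neither the cause nor the size of the loss is known. On a shaker you would risk underestimating both rates, and perhaps concluding that starvation abolishes an activity which it only weakens.

So provide a large headspace and leave the vials standing. Use 200 mM phosphate at pH 6.2, 1 mM ascorbate and 0.2 mM phenazine ethosulfate with your extract, start with 0.5 mM nitrite, and seal 0.3 mL in a 20 mL vial. NO should diffuse out of so thin a layer within minutes. Ordinary crude extract at your loading consumes roughly 50 µM per hour, so give the weak samples time. Sample over two to four hours at 30 °C in the dark, without shaking.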